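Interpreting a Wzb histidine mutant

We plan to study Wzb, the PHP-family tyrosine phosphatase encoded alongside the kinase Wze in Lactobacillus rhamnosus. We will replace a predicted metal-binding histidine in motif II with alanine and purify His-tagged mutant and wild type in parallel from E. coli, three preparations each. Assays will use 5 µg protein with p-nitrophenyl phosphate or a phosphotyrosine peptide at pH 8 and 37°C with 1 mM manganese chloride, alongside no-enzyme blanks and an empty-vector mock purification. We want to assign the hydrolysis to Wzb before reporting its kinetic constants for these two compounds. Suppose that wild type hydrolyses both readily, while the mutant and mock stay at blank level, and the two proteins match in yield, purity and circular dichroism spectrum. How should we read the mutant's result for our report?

The main threat to your assignment is an E. coli phosphatase carried through the purification. Many enzymes hydrolyse p-nitrophenyl phosphate, and with 5 µg of protein per assay, a minor but efficient contaminant could give a convincing signal. The blank mock argues against anything that binds the resin by itself. It cannot exclude a host enzyme that travels with Wzb or appears during overexpression, but the mutant covers that gap. With matching yield and purity, it should carry much the same contaminants, and three preparations of each make a purification accident very unlikely.

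Removing a metal ligand could disturb the fold and so change what copurifies. The matching circular dichroism spectra argue against gross unfolding. They would miss a local rearrangement, but a local change that disables Wzb still points to Wzb as the catalyst. For a contaminant to explain your result, it would have to supply all the activity on both substrates and disappear reproducibly after one substitution in an apparently folded protein, which is far-fetched.

The manganese might also have complicated things. PHP enzymes hold their metals through several ligands, so a mutant missing just one could retain activity when supplied with 1 mM metal, leaving you unable to tell rescue from contamination. Your mutant stays at blank level, so that ambiguity does not arise. Nor can free manganese or spontaneous hydrolysis at pH 8 explain the signal, since the inactive controls share those conditions.

I would read the result, with high confidence, as showing that Wzb hydrolyses both compounds and that the histidine is required for detectable activity under your conditions. Its role in metal binding remains a prediction, which the assignment does not depend on. Report the mutant as having no detectable activity, and go ahead with the wild-type kinetic constants.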